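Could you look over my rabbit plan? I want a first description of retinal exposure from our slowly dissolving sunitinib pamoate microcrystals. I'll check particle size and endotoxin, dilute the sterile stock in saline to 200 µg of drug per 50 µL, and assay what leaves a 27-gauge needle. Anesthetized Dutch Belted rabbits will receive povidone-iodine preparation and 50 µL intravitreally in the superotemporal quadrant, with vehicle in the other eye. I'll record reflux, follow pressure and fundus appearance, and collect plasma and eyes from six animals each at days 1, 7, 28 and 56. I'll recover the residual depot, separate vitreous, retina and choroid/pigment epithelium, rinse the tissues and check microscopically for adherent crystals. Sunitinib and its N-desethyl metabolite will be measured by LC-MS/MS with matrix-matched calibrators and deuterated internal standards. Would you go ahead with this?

An ordinary intravitreal exposure study assumes a dissolved drug, so we should check where crystals would behave differently. The first place is the syringe, because particles can settle, clump in saline or lodge in the needle. You check particle size, assay what actually leaves the needle and record reflux, so a substantial dosing error should be visible.

The more serious risk comes at dissection. Just 0.1% of the dose is 200 ng, enough to inflate a retinal measurement badly if it sits on the surface and dissolves during extraction. Here we recover the depot separately, rinse the tissues and inspect them for crystals, which addresses that route directly. Vitreous may still contain suspended particles, but retinal exposure is our question, and it does not depend on treating vitreous drug as dissolved.

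Then we have the molecule itself. Sunitinib is a lipophilic base that binds melanin, so pigmented tissue may retain a large bound pool. That makes Dutch Belted rabbits a relevant choice, and separating retina from choroid and pigment epithelium keeps most of that pool out of the retinal result. Total concentration would not establish free drug or receptor inhibition, but you are claiming neither. Matrix-matched calibrators and deuterated standards address differences in ionization between tissues. Sunitinib also isomerizes reversibly in light, but handling that is part of any established assay for it and gives us no reason to redesign the study.

Finally, four sampling times could miss the exact peak, and the depot may outlast day 56. For a first description, those times still cover early and sustained exposure, while the recovered depot tells us how much remains. Plasma helps us interpret any drug reaching the vehicle eye, and the endotoxin, pressure and fundus checks cover reactions that might alter clearance.

I would go ahead as planned. I am reasonably confident that the main risks of a misleading result are covered for a first description of total retinal exposure over eight weeks.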